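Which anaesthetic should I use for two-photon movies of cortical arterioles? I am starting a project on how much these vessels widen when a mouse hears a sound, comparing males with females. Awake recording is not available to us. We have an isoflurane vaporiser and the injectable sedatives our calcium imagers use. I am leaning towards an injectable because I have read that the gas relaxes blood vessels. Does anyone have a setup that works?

Use the vaporiser at about 1%, and avoid chlorprothixene, including as a premed. That calcium imaging favourite can wipe out most sound-evoked dilation, however normal the wide-field calcium looks, and extending the sound won't help. A real sex difference could vanish. Other injectables would need their own testing.

Your worry about gas mainly applies above roughly 1.5%, where responses are said to weaken. At 1%, expect little resting dilation and a late but robust response.

Induce quickly, dose both sexes alike, and let diameters settle. Find arteries in the responsive area, matched for width and depth. Try 2 seconds of white noise at 80 dB, and base your peak window and trial interval on pilot traces. Report 100 × (peak − baseline) / baseline from averaged trials, plus baseline and response timing.

There isn't much evidence behind this, and labs report mixed results, so first make sure sound trials clearly beat silent ones on your rig. Your findings will describe anaesthetised mice, whose coupling differs from that of awake ones.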